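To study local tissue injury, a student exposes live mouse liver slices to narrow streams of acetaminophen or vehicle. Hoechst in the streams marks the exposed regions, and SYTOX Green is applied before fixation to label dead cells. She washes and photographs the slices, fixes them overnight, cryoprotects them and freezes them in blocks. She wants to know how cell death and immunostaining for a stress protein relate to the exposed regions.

**1. What does fixation leave these dyes free to do?**

Hoechst and SYTOX Green can hold their pattern through fixation and cryosectioning, yet still spread to all nuclei when a section gets wet. Residual dye probably reaches cells that are now all dead and permeable. After ordinary staining, exposure could look too broad and death too extensive. Even a quick first picture in buffer may come too late.

**2. What should she do with the blocks?**

The essential step is to record both dyes on dry sections. She should cut serial sections perpendicular to the streams, let the frozen slides warm in a closed box of desiccant, and air-dry them away from light. With no buffer, mountant or coverslip, she images each whole section, including its outline. Before wetting anything, she confirms that the bands and labeled delivery surface are visible and agree with the stream spacing and her photographs.

She then immunostains those sections, using a fluorophore distinct from both dyes, and aligns each result to its dry image by edges and vessel openings. The stress signal must play no part in alignment. Finally, she transfers the band centers from the dry image and calculates stained area divided by tissue area in strips of matching width and depth, comparing acetaminophen with vehicle. Dead-cell labeling is read from the dry image only.

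**3. What checks does the result need?**

Alignment error must be much smaller than a strip's width. Any slide wetted too early needs its map from an adjacent dry section. Tissue between streams may also be exposed, so she should run the highest dose in an isolated stream and set the spacing from how far the response extends. The evidence for spreading is qualitative and comes from tumor slices, with speed and mechanism untested. Imaging a spare liver section before and after wetting will show whether it happens here.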